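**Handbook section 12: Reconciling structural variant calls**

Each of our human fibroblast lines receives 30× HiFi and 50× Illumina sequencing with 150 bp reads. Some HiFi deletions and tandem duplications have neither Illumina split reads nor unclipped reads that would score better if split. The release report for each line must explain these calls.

1. **Assemble each alternative allele with 2 kb flanks**, using allele-separated HiFi reads and variants at least 4 kb apart. Require one variant of the expected size, three or more closely matching spanning reads and no residual variants. Consensus mistakes imitate both novelty and bad sequencing.
2. **Score distinctiveness.** Find the fraction of 150 bp breakpoint-crossing windows that align better to the reference carrying only this variant than to the unedited reference. Under 0.3 is low, and 0.5 upward is high. Never assume this value, because most unsupported duplications score high.
3. **Count Illumina reads crossing the allele's breakpoints without mismatches or indels.** Use supported variants as the baseline. Ordinary depth misleads because it includes noisy reads and other repeat copies.
4. **Report class fractions separately for deletions and duplications**, since repeat identity matters more for deletions. Low scores mean uninformative junctions. High scores with under five clean reads suggest poor sequencing. Both faults can coexist.
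5. **Inspect aligner and caller thresholds when both measures are high**, because even tiny alignment gains count toward the score.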